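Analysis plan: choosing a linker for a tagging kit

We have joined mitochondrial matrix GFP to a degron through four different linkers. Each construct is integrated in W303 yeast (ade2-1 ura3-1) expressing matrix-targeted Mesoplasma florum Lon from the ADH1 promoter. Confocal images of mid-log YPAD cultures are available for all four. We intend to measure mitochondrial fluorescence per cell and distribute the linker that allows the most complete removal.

The ade2-1 allele makes these images unsuitable for ranking. In this background, mitochondrial Lon from M. florum degrades tagged proteins detectably only after adenine runs low and growth slows, even with constitutive expression. Brightness differences in mid-log YPAD would therefore say little about degradation.

We will collect new images as follows.

1. Inoculate fresh colonies into 5 mL of synthetic complete medium containing 2% glucose and 19 mg/L adenine, in 50 mL tubes.
2. Shake at 30°C and 180 rpm for 16–18 hours, without diluting back or adding adenine.
3. Check for reddening, which indicates adenine depletion, and image GFP. Avoid outlining mitochondria in the mCherry channel, where the vacuolar pigment fluoresces.

For each linker, fractional loss will be 1 − (signal with protease ÷ signal without protease), using background-subtracted values from simultaneous harvests. A degron-free control will be harvested alongside. Earlier samples cannot serve as the denominator, because untagged mitochondrial GFP brightens during induction.

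The ranking will apply to adenine-depleted ade2 cells. Prototrophs are untested, so recipients using them should first check a reporter.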